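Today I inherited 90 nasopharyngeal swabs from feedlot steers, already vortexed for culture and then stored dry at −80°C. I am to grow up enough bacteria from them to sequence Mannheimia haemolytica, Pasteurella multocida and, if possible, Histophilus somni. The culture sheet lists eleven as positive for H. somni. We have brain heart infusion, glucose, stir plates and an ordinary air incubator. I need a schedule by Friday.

My first impulse is to drop H. somni for lack of CO₂ and supplements. But those requirements describe pure cultures, and it can increase from swabs in aerated glucose broth. Perhaps its neighbors feed it, though that is untested. It stays.

Could I stop when total 16S flattens? That should happen near 10 hours, after M. haemolytica at 8, yet the other two may climb until about 14. I would be harvesting my scarcest target too early.

I'll put several known positives and negatives for each species into separate 14 mL volumes of broth with 1% glucose, stirred hard at 35°C under breathable seals. I'll pellet 1 mL at 0, 8, 10, 12, 14 and 16 hours for species-specific and 16S qPCR at equal DNA input.

Each species needs its own plot, split by culture result, or the negatives could drag the median down while the positives rise. I'll take the hour when all three are jointly highest and check that positives stand apart. Fourteen goes on the schedule in pencil, because the evidence for it is thin.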